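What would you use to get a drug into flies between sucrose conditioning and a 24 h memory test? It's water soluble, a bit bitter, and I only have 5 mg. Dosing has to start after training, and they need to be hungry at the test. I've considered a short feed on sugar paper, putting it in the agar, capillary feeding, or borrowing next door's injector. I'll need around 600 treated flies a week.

I'd put it in sugar-free agar. Meeting the training sugar again in a housing vial, even for a few minutes, can weaken the memory into the next day, so sugar paper could lower your scores however hungry the flies are at test.

Starting about an hour after training, give each hundred flies 0.5 ml of drug agar in a small cap as the only water source, accepting lower, less certain intake than with sugar. Without a published dose, pilot 0.1, 0.3 and 1 mg/ml. At 0.3 mg/ml, 600 flies use 0.9 mg a week, giving you about five weeks. Freeze the stock in single-use aliquots if it's stable.

Add blue dye in a pilot and measure intake with and without drug. Check odour acuity and sugar preference after treatment too.

If intake is poor, try 30 minutes on a small paper wetted with 150 µl of drug in 2% arabinose, then plain 1% agar. Hungry flies tolerate some bitterness, and your supply would last about four months. Arabinose is sweet but non-nutritive and should spare sucrose memory, but first compare vehicle-fed with unfed trained flies. If drug flies eat less, shorten the vehicle feed to match.

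Capillaries waste the least drug and measure consumption, but are tedious for 600 flies. I'd borrow the injector only if oral dosing fails, since anaesthesia and wounding can disturb consolidation.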